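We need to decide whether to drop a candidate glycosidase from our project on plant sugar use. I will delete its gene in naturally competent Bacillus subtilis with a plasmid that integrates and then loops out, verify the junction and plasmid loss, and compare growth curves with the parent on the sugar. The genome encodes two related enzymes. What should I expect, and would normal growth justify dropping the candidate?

Neither of your verification tests looks for the glycosidase gene itself. With this deletion method, a clone can have a correct junction and no plasmid while retaining a copy elsewhere. If that copy is expressed, growth could look normal even though the enzyme matters. The evidence amounts to a passing observation in one strain, with cause and frequency unknown, so do not assume it is common, but check before running curves.

First try PCR with both primers inside the deleted sequence, at sites that the two related genes do not share. Use purified colonies, include parental DNA and a no-template reaction, and amplify an unrelated locus from every candidate.

If a band appears, restreak and prepare new DNA. Its disappearance points to mixed cells or contamination, while persistence means you should discard the clone. Should every clone stay positive, sequence the product and then the genome.

Even a true knockout might grow normally, for example if the related enzymes compensate. Conclude that the gene is dispensable under your conditions only if normal growth comes from a clone shown to lack it.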